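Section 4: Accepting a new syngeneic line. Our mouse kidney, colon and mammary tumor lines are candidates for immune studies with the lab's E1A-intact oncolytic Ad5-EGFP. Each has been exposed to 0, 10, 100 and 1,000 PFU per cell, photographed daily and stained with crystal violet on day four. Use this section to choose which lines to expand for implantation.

1. Discard nothing for being dark or alive. Mouse cells can arrest infection before EGFP, hexon or killing appears, yet upregulate MHC I and CD80 and respond in vivo.
2. Repeat the doses and immunoblot E1A at 24 and 48 hours, since it reveals entry. Add an immediate-wash sample to distinguish carryover.
3. Expand all lines with new E1A. Retire only those negative at 1,000 while a permissive human control is positive.
4. Verify marker induction and tumor response for each, because the evidence covers only one line and virus.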